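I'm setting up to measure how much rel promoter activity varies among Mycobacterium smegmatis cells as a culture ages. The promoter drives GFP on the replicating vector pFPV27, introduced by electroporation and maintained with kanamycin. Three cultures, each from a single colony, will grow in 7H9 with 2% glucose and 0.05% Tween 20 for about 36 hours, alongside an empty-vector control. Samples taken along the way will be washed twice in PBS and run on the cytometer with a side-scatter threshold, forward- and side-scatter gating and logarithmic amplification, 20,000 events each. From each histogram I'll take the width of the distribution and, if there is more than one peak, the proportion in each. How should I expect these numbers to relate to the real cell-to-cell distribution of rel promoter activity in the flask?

Each event reports the GFP accumulated in one particle, so the issue is what besides promoter activity changes that amount. M. smegmatis clumps, particularly in detergent-free PBS, but scatter gating removes most large aggregates. Surviving doublets are about twice as bright, only 0.3 log units, and mixed clump sizes usually give a shoulder or tail. Similarly, plasmid copy number varies continuously enough to broaden a peak, while kanamycin suppresses plasmid-free cells. A separate peak would require a distinct, abundant class differing severalfold in cell number or dosage, which is unlikely here.

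GFP stability matters more for timing. The signal averages expression over roughly a generation, about three hours during fast growth and much longer as growth slows. Some late brightening will therefore reflect reduced dilution.

The histograms should be a reasonable guide to the shape of the real distribution and its change with age. Well-separated peaks above the empty-vector background most likely represent real expression states, with proportions approximating those among gated cells, after some lag. Widths will probably overstate promoter variability because they include size, copy number and instrument noise, so they are best used comparatively. Keeping Tween in the washes and confirming that both peaks persist in a narrow scatter gate would strengthen the reading.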